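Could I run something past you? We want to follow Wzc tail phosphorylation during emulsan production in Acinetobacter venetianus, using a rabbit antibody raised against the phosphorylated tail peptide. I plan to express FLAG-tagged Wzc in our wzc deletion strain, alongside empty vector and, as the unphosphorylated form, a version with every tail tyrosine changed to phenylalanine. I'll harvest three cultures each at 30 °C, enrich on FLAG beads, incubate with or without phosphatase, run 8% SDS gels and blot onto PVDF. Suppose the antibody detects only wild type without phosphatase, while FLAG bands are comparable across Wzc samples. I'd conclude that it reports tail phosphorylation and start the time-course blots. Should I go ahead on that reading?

The band shows that the antibody binds something on the membrane, so I want to know whether anything besides a phosphorylated Wzc tail could produce this whole pattern.

My first concern would be the phenylalanine mutant. It lacks the tyrosine hydroxyls as well as the phosphates, so an antibody that simply recognized the unmodified tail might also fail to bind it. On its own, that lane would mislead. But you also have phosphatase-treated wild type, which keeps the native sequence and loses the signal. An antibody indifferent to phosphorylation should still detect that sample.

Could the treatment have removed the protein instead? Comparable FLAG bands argue against degradation, bead loss or poor transfer. A contaminating protease might clip just the tail and spare an N-terminal tag, but that requires a rather selective accident, and nothing described points to it. The incubation without phosphatase also covers losses caused by handling.

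A comigrating phosphoprotein is another possibility, though it would have to survive FLAG enrichment, run with Wzc and vanish from both the empty-vector and mutant samples. That seems unlikely. Phosphate elsewhere on Wzc is similarly a poor explanation, since the signal depends on the tail tyrosines and the antibody was raised against that region. The deletion background removes native Wzc, which could otherwise associate with the mutant and confuse the comparison.

The antibody might recognize phosphotyrosine in other proteins too, and these lanes do not reveal which tail residues it prefers. Neither undermines your stated conclusion, because you are following the Wzc band and are not claiming a particular site or absolute occupancy.

I would go ahead as planned. The mutant and phosphatase controls cover each other's main weaknesses, and I am fairly confident that the remaining risk of this signal reflecting anything other than tail phosphorylation is small.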